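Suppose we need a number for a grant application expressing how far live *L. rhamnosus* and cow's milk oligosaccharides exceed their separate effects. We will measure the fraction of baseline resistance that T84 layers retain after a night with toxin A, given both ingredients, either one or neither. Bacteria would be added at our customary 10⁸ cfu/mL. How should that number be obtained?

Each treatment's gain, G, is its retained fraction minus the toxin-only fraction. Independent additive gains would sum, so the excess at starting density n is:

S(n) = G(pair, n) − G(bacteria, n) − G(oligosaccharides).

The first term peaks at 10⁵ cfu/mL and disappears above 10⁷. The second is small and peaks near 10⁷. Hence your customary dose, or one optimized on bacteria alone, would miss the synergy.

Therefore measure S under challenge, without antibiotics, at tenfold steps from 10⁴ to 10⁸, retaining acidic wells. Confirm the pair's best inoculum and report S there, stating that density.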